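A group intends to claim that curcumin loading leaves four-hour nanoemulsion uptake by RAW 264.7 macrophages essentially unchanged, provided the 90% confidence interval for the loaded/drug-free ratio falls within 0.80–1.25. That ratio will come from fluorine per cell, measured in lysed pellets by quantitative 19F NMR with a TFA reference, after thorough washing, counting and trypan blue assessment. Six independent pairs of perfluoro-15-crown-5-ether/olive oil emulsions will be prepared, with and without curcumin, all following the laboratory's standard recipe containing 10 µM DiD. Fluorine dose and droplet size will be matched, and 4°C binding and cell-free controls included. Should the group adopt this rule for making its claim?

The fluorine starts as perfluoro-15-crown-5-ether inside droplets, and some could be lost during emulsification, perhaps differently when curcumin is in the oil. Matching the fluorine dose removes that difference before the cells see anything. In the medium, these dense droplets may settle onto the monolayer, so delivery depends partly on size and density. Size is matched, and an ordinary curcumin load should barely change the density of a shared recipe.

Curcumin and DiD can both partition out of droplets, and curcumin's own fluorescence could complicate an optical assay. But nothing optical enters the fluorine measurement. DiD is present equally in both arms, so it is simply part of the carrier being tested, while the crown ether is too insoluble in water to follow either molecule appreciably into the medium.

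At the cell, a droplet can be internalized, remain on the surface, or stick to the plastic and come along at harvest. Free droplets might also spin down with the pellet. Thorough washing reduces these contributions, the 4°C control estimates surface binding, and the cell-free control reveals carryover. Once inside, the ether is not metabolized. Some could be exported, but net accumulation is what I would understand four-hour uptake to mean. If curcumin kills or detaches macrophages, counting corrects for the missing cells and trypan blue exposes damage among those remaining.

Lysis may rearrange the droplets, but their twenty equivalent fluorines per molecule still give one resonance, well separated from TFA. Curcumin contains no fluorine and is not paramagnetic, so I see no reason for a quantitative acquisition to count the arms differently. Proportional handling losses common to both cancel in the ratio.

That leaves the interval. Six independent pairs capture preparation variability, and requiring the whole 90% interval to lie within 0.80–1.25 is a proper equivalence test. Noisy preparations could leave it inconclusive, but that would withhold the claim rather than falsely support it.

The group should adopt the rule as written.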